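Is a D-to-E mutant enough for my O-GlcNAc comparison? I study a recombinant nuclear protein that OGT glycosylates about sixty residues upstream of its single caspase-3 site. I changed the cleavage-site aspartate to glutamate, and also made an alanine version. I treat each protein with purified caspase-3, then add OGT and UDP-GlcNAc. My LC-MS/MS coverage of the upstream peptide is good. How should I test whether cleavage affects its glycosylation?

Compare wild type directly with whichever point mutant stays uncut under your conditions. Check that on a gel, because caspases can sometimes cut after glutamate, which makes alanine the safer choice.

Cleavage-site mutants can mislead when a single enzyme does both jobs, as OGT does on HCF-1. There the mutated site binds OGT more tightly and nearby glycosylation falls, probably because the enzyme is trapped. You would then need a docking mutant and a site deletion. Your site is cut by caspase-3, while OGT only adds the sugar, so blocking the cut does not strand the glycosylating enzyme there.

Go ahead with the standard design. Run wild type and mutant with and without caspase, keeping the OGT reaction identical and short of completion. For your upstream peptide, express each glycoform as a fraction of the total signal, counting the unmodified form, and compare independent replicates. If caspase treatment shifts the distribution for wild type but not for the mutant, cleavage affects glycosylation. The untreated pair shows whether the substitution has any effect of its own.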